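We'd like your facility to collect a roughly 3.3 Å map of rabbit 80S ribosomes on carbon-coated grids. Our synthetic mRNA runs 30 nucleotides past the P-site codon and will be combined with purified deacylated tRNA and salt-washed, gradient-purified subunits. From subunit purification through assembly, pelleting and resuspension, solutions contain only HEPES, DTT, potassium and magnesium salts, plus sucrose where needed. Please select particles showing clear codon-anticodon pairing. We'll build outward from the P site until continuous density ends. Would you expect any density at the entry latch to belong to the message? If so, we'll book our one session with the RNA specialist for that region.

The entry latch lies roughly ten nucleotides downstream of the P site, and the ribosome covers about fifteen in that direction. With 30 nucleotides beyond the codon, your message is long enough to pass through the latch and reach solvent.

What could your particles contain, beyond the intended components, that would look like RNA there? At 3.3 Å, and probably worse locally, an extended polypeptide can be mistaken for a poorly ordered strand. SERBP1 is the obvious candidate, because it occupies the mRNA channel of dormant rabbit ribosomes. However, you are rebuilding from salt-washed, separated subunits, which should strongly deplete it and other bound factors. Selecting clear codon-anticodon pairing also excludes dormant particles, since the message must already occupy its path at the P site.

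Could the solutions supply a mimic? Spermidine or spermine can give elongated density beside RNA, but neither is added at any stage from subunit purification onward. Magnesium and potassium give compact peaks, while HEPES, DTT and sucrose would not form a continuous chain connected to the codon. The carbon film adds background and may favour certain orientations, but it cannot place a strand inside the channel.

What about a different RNA? Subunit separation should release endogenous messages, and your synthetic one is supplied with the tRNA that positions it. The neighbouring ribosomal RNA has its own traceable backbone. Building outward from the paired codon then ties the assignment to connectivity, which is stronger evidence than position alone.

The remaining risk is disorder. With an empty A site, the downstream message may fade before the latch or show a backbone without identifiable bases. That would limit how much can be modelled, but your rule of stopping where continuous density ends already prevents an isolated patch from being built as message.

So yes, I would expect strand-like density at the latch in these particles to be your mRNA, most confidently where it connects back to the P site. Go ahead and book the specialist for that region.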